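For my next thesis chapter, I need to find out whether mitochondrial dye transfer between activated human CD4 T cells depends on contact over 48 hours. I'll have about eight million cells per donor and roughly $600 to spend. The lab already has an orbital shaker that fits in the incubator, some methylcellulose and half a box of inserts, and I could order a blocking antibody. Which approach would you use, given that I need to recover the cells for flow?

I'd use the inserts, provided they're 0.4 µm, because they prevent contact and allow easy recovery. Shaking and blocking antibodies only reduce contact, and methylcellulose complicates harvesting. Shaking can also lower CD25 and ICAM-1, so less transfer could reflect weaker activation. This varies between setups, so if you shake, compare both markers with matched static wells.

1. Label dye-donor cells with MitoTracker Deep Red (about 50 nM) and recipients with CellTrace Violet, then wash thoroughly.
2. Compare mixed, insert-separated and recipient-only cultures in triplicate, using 200,000 of each population per 24-well and equal IL-2.
3. Include recipients in supernatant from labelled, washed cells, since dye leakage mimics transfer.
4. Harvest at 48 hours with EDTA and gate on live, single recipients.

Transfer only in mixed wells supports a need for contact or close proximity. Spend the money on dyes and spare inserts, then anti-CD18 to test adhesion. Claiming that whole mitochondria move would require a genetic label or donor-specific mtDNA.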